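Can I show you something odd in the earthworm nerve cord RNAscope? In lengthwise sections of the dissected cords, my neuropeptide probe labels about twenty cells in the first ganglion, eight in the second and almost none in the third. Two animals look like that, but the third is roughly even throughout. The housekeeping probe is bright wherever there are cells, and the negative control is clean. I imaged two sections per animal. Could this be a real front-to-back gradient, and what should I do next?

It could be real, but I'd first suspect the section plane. Earthworm neuronal cell bodies lie mainly ventrally and laterally, so a slightly tilted cord takes you from a cell-rich layer in one ganglion to mostly neuropil in another. The even animal may just have lain flatter. Bright housekeeping signal shows the RNA is good, but not that you sampled equivalent regions.

1. In your existing images, count housekeeping-positive neurons in each ganglion. If they fall along with the peptide cells, sampling is the likely explanation. A steady total doesn't exclude it, since you could still miss a small cluster.
2. Compare landmarks. Dorsal giant fibers appearing at only one end suggest tilt. Also confirm that the same segments, in the same orientation, were taken from each animal.
3. Stain the remaining sections through the full depth of all three ganglia, counting only cells with a visible nucleus and avoiding double counts. If the missing cells turn up deeper, you have your answer.
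4. For new animals, pin the cords straight during fixation, mark the anterior end and embed them flat. If they still freeze tilted, re-embed them on OCT already sectioned flat on the chuck, keeping the head angle and chuck rotation unchanged so they lie in the cutting plane. Check on a spare cord that the probe signal holds up. Serial transverse sections are a good fallback because they depend much less on orientation.

I'd believe the gradient if whole-ganglion counts declined consistently in about five animals. Include more ganglia too, since three can't distinguish a gradient from one specialized segment.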